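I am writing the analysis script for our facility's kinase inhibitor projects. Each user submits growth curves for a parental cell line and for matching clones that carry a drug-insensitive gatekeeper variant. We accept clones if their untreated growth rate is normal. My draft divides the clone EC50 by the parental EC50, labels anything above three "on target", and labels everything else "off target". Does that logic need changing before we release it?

Yes, remove the automatic "off target" label. Your growth check can pass a variant with half its activity gone, because another kinase may take up the load. A compound that also inhibits this backup pushes the ratio down, sometimes below one.

Require users to submit inhibitor-free phosphorylation of a separate substrate for both enzymes, normalized to protein. Do not accept autophosphorylation or ATP consumption instead. Also require curves for a selective backup inhibitor, a second target inhibitor that the variant resists and that spares the backup, and an unrelated control.

Compute confidence intervals from log ratios across independent experiments, and flag data too noisy to resolve 1.5-fold shifts. Then apply these rules:

- Print "supports on-target action" when only target inhibitors lie clearly above one.
- Print "possible compensation, target unresolved" when only the test compound and backup inhibitor lie below one.
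- Print "inconclusive" when a weakened variant gives about one.

Send other patterns for manual review. The compensation rule has little direct evidence behind it, so advise users to test whether restoring full kinase activity eliminates the hypersensitivity.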